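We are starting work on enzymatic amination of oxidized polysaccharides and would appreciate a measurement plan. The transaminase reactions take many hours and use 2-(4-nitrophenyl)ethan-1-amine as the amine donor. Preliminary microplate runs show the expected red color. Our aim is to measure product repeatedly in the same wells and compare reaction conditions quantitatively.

The color comes from a precipitate, which is too opaque in suspension to quantify well. Capture it as a transparent coat on clear adhesive film by sealing the wells, reading a baseline, and shaking the plate bottom up so the reactions contact the adhesive. Right the plate only to read at 440 nm through that same film. Skip resuspending and resealing, since a discarded seal takes the accumulated signal with it. Obtain concentrations from 0.1–1.0 mM pyruvate standards run to completion in the same way, and stay within that range.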